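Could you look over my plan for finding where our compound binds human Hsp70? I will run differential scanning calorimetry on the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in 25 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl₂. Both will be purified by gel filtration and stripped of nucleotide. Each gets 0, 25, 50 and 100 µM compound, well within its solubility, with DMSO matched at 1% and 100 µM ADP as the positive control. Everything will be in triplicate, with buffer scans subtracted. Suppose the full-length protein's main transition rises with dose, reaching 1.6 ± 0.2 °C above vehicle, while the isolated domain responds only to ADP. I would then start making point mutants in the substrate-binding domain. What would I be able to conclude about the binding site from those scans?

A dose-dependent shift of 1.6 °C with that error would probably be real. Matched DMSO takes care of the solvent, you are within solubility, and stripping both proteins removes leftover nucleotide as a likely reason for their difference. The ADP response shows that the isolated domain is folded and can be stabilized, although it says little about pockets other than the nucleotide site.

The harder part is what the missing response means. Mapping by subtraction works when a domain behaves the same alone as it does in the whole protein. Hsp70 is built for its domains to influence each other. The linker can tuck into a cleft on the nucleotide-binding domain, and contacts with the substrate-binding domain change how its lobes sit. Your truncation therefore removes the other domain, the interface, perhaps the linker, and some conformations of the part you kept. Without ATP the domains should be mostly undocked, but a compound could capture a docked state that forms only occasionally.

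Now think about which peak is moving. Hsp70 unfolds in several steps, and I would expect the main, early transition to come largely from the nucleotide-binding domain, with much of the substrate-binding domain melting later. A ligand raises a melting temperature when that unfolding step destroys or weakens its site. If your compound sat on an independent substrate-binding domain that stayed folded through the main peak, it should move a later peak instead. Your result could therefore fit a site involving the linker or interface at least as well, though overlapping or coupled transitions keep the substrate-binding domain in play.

All of those possibilities assume there is one site to find, and they can wait until that is tested. What else could produce so small a shift at 100 µM? Hsp70 recognizes greasy stretches of other proteins, and your truncation removes the part that does so. A compound that merely clings to hydrophobic surfaces could slightly stabilize the whole protein and leave the fragment alone. Dose dependence and tight triplicates would not distinguish that from a real pocket.

I would describe the result as a domain-dependent interaction of unknown specificity, and postpone the mutants. First see whether binding levels off by surface plasmon resonance, at a response consistent with one compound per protein. Alongside that, scan both constructs with the detergent CHAPS, matched to your compound's concentrations, to see what a nonspecific additive does. Findings on detergents differ between proteins and conditions, even in direction, so no borrowed cutoff will serve.

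If the detergent gives a similar pattern and your compound never saturates, you have no evidence of a specific site to mutate.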